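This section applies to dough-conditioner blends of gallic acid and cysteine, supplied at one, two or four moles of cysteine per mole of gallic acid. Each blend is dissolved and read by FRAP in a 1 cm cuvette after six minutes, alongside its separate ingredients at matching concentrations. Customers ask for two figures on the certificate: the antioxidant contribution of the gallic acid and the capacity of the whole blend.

The usual approach takes the blend's reading as the total and subtracts cysteine's small signal to obtain the phenolic share. Both figures come out high, because twofold cysteine can roughly double gallic acid's response. Corrections based on simple recycling tend to fall short.

1. Calculate 100 × (blend − sum)/sum from the blank-corrected blend and ingredient readings. This sizes the assay bias, which must not be certified as synergy.

2. For the phenolic figure, add 2.5 moles of mercury(II) acetate per mole of cysteine before the FRAP reagent. This masks the thiol, whereas higher doses cause turbidity. Mercury is highly toxic, so collect everything as hazardous waste.

3. Require an unchanged blank and a masked standard mixture within about 10% of gallic acid alone, because masking is established for only a few pure compounds.

4. For the total, use CUPRAC, because it is additive within about 5%. Add 2 mL of diluted, unmasked blend to 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Measure at 450 nm after 30 minutes.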